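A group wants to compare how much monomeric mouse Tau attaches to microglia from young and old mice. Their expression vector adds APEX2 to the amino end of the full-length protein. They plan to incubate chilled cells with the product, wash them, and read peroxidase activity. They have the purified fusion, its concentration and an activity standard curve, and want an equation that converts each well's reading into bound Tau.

After blank subtraction, a well's reading is S = a(B + U). Here a is activity per mole, B is fusion held through Tau, and U is nonspecific carryover. Equimolar free enzyme estimates U, giving

B = S(fusion)/a(fusion) − S(enzyme)/a(enzyme).

For a simple class of sites, B = Rc/(K + c), where R is the amount of sites and c is free ligand concentration. Crucially, K is the dissociation constant of the fusion. B therefore approaches zero either when sites are absent or when the tag makes K enormous, and no activity calibration separates these cases.

Amino-terminal APEX2 can eliminate Tau binding while leaving the heparin-binding repeats untouched, apparently by obscuring a nearby membrane-binding region. To expose this, hold R fixed and move the tag. Titrate both orientations and free enzyme around 200 nM on one convenient line, serum-free, for 30 minutes at 4 °C, then wash cold.

Spend microglia only on the fusion whose B grows with dose. Expect the carboxy-terminal version to qualify, although mouse Tau needs its own check. If neither qualifies, test untagged protein.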